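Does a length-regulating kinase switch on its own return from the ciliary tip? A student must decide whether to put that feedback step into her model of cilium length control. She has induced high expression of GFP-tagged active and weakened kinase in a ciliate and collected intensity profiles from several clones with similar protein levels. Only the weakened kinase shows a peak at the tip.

The usual approach treats the shared tag as canceling out and reads the peak as failed return. That assumes the tag affects both proteins equally, which need not hold if its effect depends on concentration.

Let J be delivery into the tip and k the removal rate constant. At steady state, the free concentration is c = J/k, taking tip volume as one. Suppose tags pair with dissociation constant K and pairs are retained. Total fusion concentration is then c + 2c²/K. Doubling c quadruples the paired term. An active kinase that limits its own delivery could keep that term negligible, while a weakened kinase develops a large peak with no change in k.

Matching cellular expression does not match c, and picking more clones does not change K. The informative move is to change the tag, which gives these steps.

1. Check whether the GFP is monomeric, and rebuild both kinases with an unrelated monomeric tag. Hold promoter, linker and fusion position constant.
2. Express all four constructs at similar levels, and verify that the retagged active kinase still regulates length.
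3. Plot intensity from base to tip and use regional means to calculate R = (tip − background)/(shaft − background). An R near one indicates no enrichment.
4. For each tag, compare the mutant's R with the wild type's, relative to scatter between clones. This is the deciding comparison.
5. Image a transport marker in a second color. Look for piled-up machinery, and use kymographs to see whether the kinase travels with it.
6. If the peak persists, distinguish delivery, retention and retrieval before adding feedback. If it disappears, leave it out of the model as a likely artifact.

Either tag could mislead, so resolve disagreement with monomerized GFP or staining of untagged mutant, ideally at native expression. The pairing equation illustrates a proposed cause with little direct evidence behind it. The decision should rest on the retagging result.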